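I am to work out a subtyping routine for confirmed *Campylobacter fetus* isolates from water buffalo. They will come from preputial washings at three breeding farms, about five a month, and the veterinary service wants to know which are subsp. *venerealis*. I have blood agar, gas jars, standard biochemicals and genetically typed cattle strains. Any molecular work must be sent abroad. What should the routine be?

Whichever bench test I choose will decide which isolates ever get an independent examination. If it demands a trait that only typical members show, the unusual ones will drop out, and my records will seem to confirm the rule. Vaccine screens have this trouble: insisting that an antigen-peptide fusion form detectable particles can eliminate one that would have raised excellent antibodies.

My obvious gate would be the 1% glycine plate, where *venerealis* is supposed to fail. But it can tolerate up to 1.1%, and its biovar intermedius also shares positive H2S and selenite reactions with subsp. *fetus*. I don't know how these buffalo strains behave, but I suspect that I would undercount *venerealis* and reassure infected farms.

So I won't accept growth at 1% as establishing *fetus*. I'll try duplicate plates at 0, 1.0, 1.1, 1.2, 1.3 and 1.5%, calculated on the final volume including blood. My typed *fetus*, *venerealis* and intermedius controls should all grow without glycine, and only *fetus* above 1.1%. I'll send away every presumptive *venerealis*, anything affecting certification, and the first few apparent *fetus* isolates to check the boundary in buffalo. Only growth above 1.1% will earn the label "presumptive *fetus*".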